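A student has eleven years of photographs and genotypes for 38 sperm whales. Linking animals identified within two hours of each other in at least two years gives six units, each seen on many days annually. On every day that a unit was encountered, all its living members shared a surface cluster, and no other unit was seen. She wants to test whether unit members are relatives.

**1. When can this linking rule misrepresent who lives together?**

It can mislead when a long record includes units that gradually merged, or matrilines that often travel apart. Links accumulate and never lapse, so such sets end up under one label. Association and modularity then need examining year by year, with originally distinct units kept separate.

**2. Could that have happened to these six units?**

The sightings rule it out. Each unit appeared complete and alone at every encounter, and encounters were frequent in every year. A merger would have left early sightings of its parts on their own, and a loosely joined matriline would sometimes have been absent. She can use the six units as they stand.

**3. How should she answer her question?**

She should build one matrix of pairwise relatedness and another coded 1 for unit mates and 0 otherwise. She then correlates them and compares the result with correlations obtained by repeatedly shuffling whale identities in one matrix, moving rows and columns together. She should also report mean relatedness within and between units.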